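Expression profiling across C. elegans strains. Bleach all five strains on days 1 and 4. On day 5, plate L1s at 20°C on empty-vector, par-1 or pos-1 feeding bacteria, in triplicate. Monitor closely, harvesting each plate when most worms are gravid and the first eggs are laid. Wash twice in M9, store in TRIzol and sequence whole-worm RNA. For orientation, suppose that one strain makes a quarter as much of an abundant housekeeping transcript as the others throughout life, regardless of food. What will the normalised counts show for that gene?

A fourfold difference in transcript abundance should survive unless some step acts selectively on that transcript or strain, or the normalisation cancels it.

The handling steps offer little opportunity. Bleach can damage embryos and any wait before plating starves the L1s, but all strains receive the same treatment and then feed for days before harvest. Brief M9 washes may induce some stress transcripts, but will barely alter an abundant existing pool, and TRIzol stops RNA turnover once it penetrates. Residual bacteria can cost sequencing depth and contribute par-1 or pos-1 reads from the feeding constructs, but those would not be assigned to an unrelated housekeeping gene.

The food also has biological effects. Knockdown of par-1 or pos-1 disrupts embryos, and strains can differ in RNAi sensitivity, so the embryonic share of whole-worm RNA could vary. Harvesting each plate at first egg laying keeps that share modest and matches developmental stage across strains. Erasing a fourfold difference would require a very large change in composition, and this deficit is present throughout life on every food.

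Normalisation would cancel the difference if this gene were used as the reference, but standard RNA-seq size factors draw on thousands of genes. Even with simple total-count scaling, a transcript making up an illustrative 1% of reads would, on falling to a quarter, shift the scale by less than 1%.

The normalised counts should therefore be about one quarter of those in the other four strains, a log2 fold change near −2, on empty-vector, par-1 and pos-1 bacteria alike. This will appear as a strain effect with little or no strain-by-food interaction.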